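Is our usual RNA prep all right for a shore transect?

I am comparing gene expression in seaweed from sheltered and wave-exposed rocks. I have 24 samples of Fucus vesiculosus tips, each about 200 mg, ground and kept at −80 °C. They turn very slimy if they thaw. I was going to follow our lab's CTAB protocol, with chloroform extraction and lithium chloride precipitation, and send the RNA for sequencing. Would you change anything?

Best answer: Go ahead as planned. CTAB becomes a poor choice when people apply it to agar-producing reds, such as Gracilaria, simply because they contain lots of polysaccharide. For those, fast guanidine lysis and a silica column recover several times more RNA. Your Fucus is a brown seaweed, however, and browns are rich in phenolics and viscous alginate, which probably explains why columns do badly with them. Keep the chloroform free of phenol, precipitate with lithium chloride and treat with DNase. As usual, check yield and integrity on three trial aliquots before processing everything.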